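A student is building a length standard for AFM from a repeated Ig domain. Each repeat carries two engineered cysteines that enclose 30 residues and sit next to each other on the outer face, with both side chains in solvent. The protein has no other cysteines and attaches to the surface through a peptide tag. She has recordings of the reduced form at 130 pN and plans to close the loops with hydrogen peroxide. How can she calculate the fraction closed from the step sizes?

Use peroxide alone as planned, remove it by size exclusion, and count the shortened steps.

A loop closes only if oxidant reaches its thiols. Pairs buried in an Ig core can stay mostly reduced for days in peroxide, and those call for copper catalysis. These side chains face the solvent, so that obstacle is absent. A TCEP cleanup should also be left out, since it would reopen the loops.

The calculation follows from what each domain releases under force.

1. A reduced domain releases a contour length L when it unfolds.
2. A disulfide keeps n residues from stretching, leaving about L − 0.4n nanometers. For 30 residues, the loss is 12 nm.
3. At 130 pN, an unfolded chain extends to roughly 85% of its contour length, so oxidized steps should be about 10 nm shorter.
4. Each domain unfolds once per pull, so the fraction closed is N(short) / [N(short) + N(full)].

The last step assumes that both forms unfold, so hold the force long enough for that, using the reduced recordings as a guide.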